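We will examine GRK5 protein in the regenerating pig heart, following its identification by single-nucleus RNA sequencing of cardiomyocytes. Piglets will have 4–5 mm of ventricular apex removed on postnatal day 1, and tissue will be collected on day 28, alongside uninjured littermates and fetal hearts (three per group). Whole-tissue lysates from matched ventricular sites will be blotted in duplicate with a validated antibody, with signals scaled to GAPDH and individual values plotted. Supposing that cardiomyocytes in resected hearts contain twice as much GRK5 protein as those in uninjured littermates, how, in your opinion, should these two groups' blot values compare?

Let's work out what goes into a lane. Cardiomyocytes may be a minority of the cells, but they are large, making up roughly 70 to 80% of myocardial volume and at least that share of its protein. They should supply most of our GAPDH too. If they supply a fraction f of the GRK5 in uninjured tissue, doubling their content gives a blot ratio of 1 + f, with everything else unchanged.

Fibroblasts, vascular cells and immune cells also express GRK5, so how much could they blur this? At equal GRK5 per unit protein, f is about 0.8 and we get 1.8-fold. If those cells are three times richer, f is about 0.57 and we get roughly 1.6-fold. To shrink the result to 1.2-fold, they would need to be about sixteen times richer, which we have no particular reason to expect.

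Could injury change the mixture enough to take over? We sample nearly four weeks after a small resection, made at an age when pig myocardium can regenerate. Acute inflammation lasts days to a couple of weeks, and any remaining scar should be local. Even raising the non-myocyte protein share from 20 to 25% would move our ratio only slightly.

Then we have the denominator. GAPDH changes with maturation, which matters for the fetal comparison, but these two groups are littermates of the same age. It would have to rise by well over half to erase the difference, which is unlikely in recovered myocardium. We just need this abundant band within its linear range.

So we expect higher GRK5/GAPDH values in the resected hearts, roughly 1.5 to 1.9 times those of uninjured littermates. The blot should reflect the cardiomyocyte increase with modest dilution, although it cannot by itself identify the cells responsible.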